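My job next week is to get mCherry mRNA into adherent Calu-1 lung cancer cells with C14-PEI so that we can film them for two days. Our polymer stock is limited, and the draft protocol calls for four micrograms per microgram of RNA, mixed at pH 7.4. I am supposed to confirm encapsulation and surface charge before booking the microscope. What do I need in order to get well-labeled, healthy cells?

Those two checks won't protect my cells. At ratio 4, this polymer encapsulates nearly everything and reads around +40 mV while forming micron-sized aggregates. That preparation is much brighter than ratio 8, but more toxic. Mixing at pH 5.4 restores size and viability, though it loses more signal than adding polymer does. I'll therefore use ratio 8: 500 ng mRNA and 4 µg polymer in 100 µL of 10 mM HEPES, pH 7.4, for 1 hour at room temperature. Then I'll confirm diameter and viability and start filming.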